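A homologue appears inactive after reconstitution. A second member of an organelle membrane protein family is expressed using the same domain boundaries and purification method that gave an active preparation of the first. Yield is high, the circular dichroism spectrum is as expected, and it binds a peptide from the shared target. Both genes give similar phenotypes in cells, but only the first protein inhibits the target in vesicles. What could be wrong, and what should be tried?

The borrowed boundaries are my first suspect. They may omit a transmembrane segment, amphipathic helix or linker that this homologue needs to reach or inhibit its target, even if its relative manages without. Normal CD and peptide binding show only that the retained domain folds and binds.

Compare hydropathy plots and predicted structures, then float both preparations with vesicles. If the second stays behind, restore its membrane-binding region or tether it through nickel lipids. If it floats, check orientation by protease protection and titrate it tenfold higher. Either way, make the full-length protein next. Confirm its intact mass, since anchors can be clipped unnoticed, and test it in an independent membrane assay if one exists.

Meanwhile, express the exact truncation in cells. Loss of the phenotype implicates the boundaries, but may just reflect mistargeting. If it still works, try organelle-like lipids or protein from eukaryotic cells to supply a missing partner or modification, bearing in mind that its cellular effect could be indirect.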